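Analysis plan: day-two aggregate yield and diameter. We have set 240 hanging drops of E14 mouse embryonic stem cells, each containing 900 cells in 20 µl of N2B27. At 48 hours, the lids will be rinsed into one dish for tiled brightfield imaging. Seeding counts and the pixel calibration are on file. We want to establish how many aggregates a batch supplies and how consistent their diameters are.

The natural first pass is to expect 240 similar objects and filter out anything much smaller. However, N2B27 drops at this seeding number typically contain several unequal aggregates, so that filter would remove real ones and exaggerate size and consistency. One per drop is an expectation from serum with LIF. Because the evidence for N2B27 is limited and qualitative, we will measure the number ourselves.

Shortly before rinsing, we will photograph ten intact drops and calculate the mean aggregates per drop, k. Predicted yield will be 240 × k × the fraction recovered, with average starting cells per aggregate at most 900/k.

These photographs will determine magnification, tile count and a debris cutoff that retains the smallest aggregates. We will report counts per drop and the entire diameter distribution.

Finally, we will compare the pooled count with the prediction. A large deficit will prompt checks for handling loss, fusion and excessive filtering, even if the total happens to be near 240.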